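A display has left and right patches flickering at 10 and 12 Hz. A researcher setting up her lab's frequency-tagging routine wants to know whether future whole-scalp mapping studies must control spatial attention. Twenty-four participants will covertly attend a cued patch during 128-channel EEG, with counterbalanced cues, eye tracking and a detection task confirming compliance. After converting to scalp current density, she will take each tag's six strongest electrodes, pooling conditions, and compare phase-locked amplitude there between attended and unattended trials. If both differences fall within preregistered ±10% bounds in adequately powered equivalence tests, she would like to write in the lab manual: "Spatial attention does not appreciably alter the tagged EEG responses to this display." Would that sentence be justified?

A null result could reflect participants ignoring the cue or moving their eyes, but the detection task and eye tracking cover those risks. Selecting electrodes from pooled, counterbalanced conditions avoids favouring either condition, and powered equivalence tests can provide real evidence of a small effect. Passing them would therefore support stable phase-locked amplitude at the chosen electrodes.

The manual's sentence, however, will govern whole-scalp mapping, so those six electrodes per tag must speak for the rest. Flicker responses arise from several visual areas. The strongest sites are likely to be dominated by early visual cortex, where stimulus drive is large and attentional modulation can be modest. Weaker responses over lateral occipital or parietal cortex may be modulated proportionally much more. Choosing electrodes for strength does not choose them for sensitivity to attention.

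Could changes elsewhere still register at the peaks through volume conduction? With ordinary voltages they might in part, but scalp current density deliberately suppresses broad and distant contributions, making the selected sites more local and less representative. A flanking response could thus change by 30% while the peak stayed within 10%. Attention could also shift response phase without changing amplitude there. Neither effect is established for this display, but the proposed test could pass despite them, and a change away from the peak is precisely what would distort a map.

The sentence would therefore not be justified. She could write that attention changed phase-locked current-density amplitude by less than 10% at each tag's six strongest electrodes. Future mapping studies should keep controlling spatial attention unless equivalence is also shown across the regions to be mapped, which she can test in the same 128-channel recordings.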